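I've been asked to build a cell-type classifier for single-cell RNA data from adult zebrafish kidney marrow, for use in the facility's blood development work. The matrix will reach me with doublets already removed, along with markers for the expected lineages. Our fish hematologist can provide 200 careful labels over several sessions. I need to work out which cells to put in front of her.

My instinct is to avoid the most confusing cells in case some are leftover doublets, and aim near the 75th percentile of entropy. But with cleaned single-cell RNA data and a budget like mine, that reliably loses to random sampling. The 25th percentile of maximum probability loses too, so changing the score won't rescue it.

I need a marker-based start. I'll loop over the lineages, taking the remaining cell with the highest mean marker expression each time, until she has labeled 20. My features will be the first 20 principal components of log expression after centering and scaling.

Then I'll train a random forest, send her the ten highest-entropy cells, and retrain, for 18 rounds. To exclude a cell as a doublet or debris, I'll require confirmation from something other than the forest's confusion.

The whole recipe is known to beat random selection, though perhaps partly thanks to its start. I'll use all of it and sort the queue with the most uncertain cells first.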